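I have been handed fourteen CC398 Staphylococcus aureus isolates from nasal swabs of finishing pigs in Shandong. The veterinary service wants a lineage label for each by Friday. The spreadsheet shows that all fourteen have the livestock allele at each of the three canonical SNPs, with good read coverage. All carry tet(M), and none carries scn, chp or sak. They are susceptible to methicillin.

Do I need more than the SNPs here? With Chinese pigs, I would if the result were "human". That call only rules out the classic livestock clade, and China has a separate animal-adapted lineage that gives the same answer as human strains. Telling those apart takes a tree containing regional animal genomes, backed by immune evasion gene content and farm markers such as tet(L).

These fourteen, though, all have the livestock alleles. That is a positive identification of the very clade the assay recognises, and that clade does occur in China. The regional lineage would not give this result, so there is no ambiguous call to resolve. The presence of tet(M) and the absence of immune evasion genes both fit. Methicillin susceptibility is no objection, because membership does not require SCCmec.

I will use the standard interpretation and report all fourteen as classic livestock-associated CC398, listing the alleles and supporting genes beside each. Assembling a regional reference collection is unnecessary for this request, and the table can go out today.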